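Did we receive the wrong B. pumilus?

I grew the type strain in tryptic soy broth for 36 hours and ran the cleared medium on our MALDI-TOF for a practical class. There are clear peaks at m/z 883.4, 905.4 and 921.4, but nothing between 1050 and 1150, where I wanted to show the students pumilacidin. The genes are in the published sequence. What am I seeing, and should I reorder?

Best answer: Don't reorder yet, because authentic type strains can have those genes yet show no pumilacidin. Your peaks fit bacillibactin and its sodium and potassium adducts, which are common in Bacillus supernatants. Pumilacidin is largely cell-bound, so wash the cells with 50% acetonitrile plus 0.1% trifluoroacetic acid and measure that wash, handling an established producer identically. Try LB, tryptic soy and glucose–glutamate media over 8–72 hours. If only the producer shows pumilacidin in either fraction, and your strain's protein fingerprint matches, call it undetected under those conditions and teach with the producer.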